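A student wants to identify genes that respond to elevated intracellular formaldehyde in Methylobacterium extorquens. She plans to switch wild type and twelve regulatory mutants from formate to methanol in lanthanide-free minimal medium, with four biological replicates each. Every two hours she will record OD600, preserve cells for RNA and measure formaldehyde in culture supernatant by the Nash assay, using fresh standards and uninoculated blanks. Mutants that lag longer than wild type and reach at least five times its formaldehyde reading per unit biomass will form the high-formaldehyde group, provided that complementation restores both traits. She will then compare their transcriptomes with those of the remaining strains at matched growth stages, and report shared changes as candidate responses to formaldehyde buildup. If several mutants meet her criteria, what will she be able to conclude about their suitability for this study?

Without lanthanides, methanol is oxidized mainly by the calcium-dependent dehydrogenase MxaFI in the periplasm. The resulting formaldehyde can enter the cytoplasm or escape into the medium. Does a high reading outside, then, mean a high level inside? A mutant that clears cytoplasmic formaldehyde poorly could fill up, be poisoned and leak the excess. Another could let formaldehyde escape so readily that its internal level stays normal, and lag because it is losing the carbon it needs for growth. Both would pass her criteria, and complementation would restore both traits in either one. Her standards, blanks and replicates make the supernatant reading trustworthy, but they cannot tell these strains apart. Grouping them risks reporting a response to carbon shortage as a response to formaldehyde.

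She can conclude that the mutations prolong the lag and raise external formaldehyde per unit biomass, but their suitability remains unproven. She should measure formaldehyde in promptly pelleted, lysed cells from every strain throughout the lag, correcting for medium carried over with the pellet. Colony counts at the same times would show whether any buildup coincides with lost viability. Only mutants whose internal concentration exceeds that of wild type should enter her group.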